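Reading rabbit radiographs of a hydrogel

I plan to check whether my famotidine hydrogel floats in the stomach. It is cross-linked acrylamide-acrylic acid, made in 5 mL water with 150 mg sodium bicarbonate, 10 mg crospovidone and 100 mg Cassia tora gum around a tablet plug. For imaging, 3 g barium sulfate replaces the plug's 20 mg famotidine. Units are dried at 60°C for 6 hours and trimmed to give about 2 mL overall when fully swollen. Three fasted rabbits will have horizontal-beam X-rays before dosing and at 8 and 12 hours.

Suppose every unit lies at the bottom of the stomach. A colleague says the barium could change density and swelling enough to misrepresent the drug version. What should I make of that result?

I'll start with how much the imaged unit differs from the real one. Replacing 20 mg of drug with 3 g of barium sulfate adds almost 3 g to an object that swells to about 2 mL. The barium sulfate alone therefore contributes 1.5 g/mL, against roughly 1.0 g/mL for gastric fluid. At about 4.5 g/mL, it occupies 0.7 mL, so filling the rest with wet gel gives an overall density of roughly 2.2 g/mL.

Could the bicarbonate compensate? In principle, 150 mg yields roughly 45 mL of carbon dioxide, but only gas held inside the unit provides lift. Even if all the remaining space were gas, the unit would sink. It would need to expand beyond 4 mL with trapped gas to carry its wet weight. The drug version should be close to the density of water and might need only a tenth of its volume as bubbles. I can't assume that the shared gel recipe makes their buoyancy comparable.

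I also wonder whether so much powder restricts swelling or weakens the network. It may, but the mass already settles the outcome. Fasted rabbits can retain food and hair that obstruct floating, although I don't need that to explain this result either.

So I think your colleague is right. These units would sink whether or not the famotidine version floats, and their presence at 12 hours wouldn't establish its retention, since a heavy object can lodge in the dependent stomach. Before using rabbits, I'd compare both versions in simulated gastric fluid at 37°C for floating lag, duration and swollen volume. I'd then reduce the label to a small radiopaque thread or marker, roughly tens of milligrams, and proceed only once it is visible on X-ray and the marked unit behaves like the drug-loaded one.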